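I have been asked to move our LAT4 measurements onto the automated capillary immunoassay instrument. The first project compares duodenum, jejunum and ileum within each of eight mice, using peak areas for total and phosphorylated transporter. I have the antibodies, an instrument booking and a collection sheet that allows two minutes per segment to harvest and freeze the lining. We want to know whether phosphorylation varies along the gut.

Two minutes means scraping, and that worries me more than the instrument does. A capillary needs intact LAT4 just as a gel does. Scraping probably exposes ruptured cells to digestive proteases, so I could lose the peak altogether or mistake uneven degradation for a regional difference.

I will rewrite the sheet around villus isolation, keeping everything at 0–4°C with protease and phosphatase inhibitors. I will open each segment, wipe away mucus and shake the pieces through three washes of calcium- and magnesium-free PBS. After 30 minutes of slow rotation in 2 mM EDTA, I will release villi into fresh PBS with five gentle inversions, then collect a second fraction with 15 hard ones. Only once the villi are pelleted and rinsed will I sonicate them and prepare membranes.

Is the delay acceptable? Physiological phosphorylation changes stay detectable, though I cannot assume there is no drift. Before using the eight mice, I will run spare tissue, look for smaller fragments and confirm the peak's identity with knockout material if I can get it.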